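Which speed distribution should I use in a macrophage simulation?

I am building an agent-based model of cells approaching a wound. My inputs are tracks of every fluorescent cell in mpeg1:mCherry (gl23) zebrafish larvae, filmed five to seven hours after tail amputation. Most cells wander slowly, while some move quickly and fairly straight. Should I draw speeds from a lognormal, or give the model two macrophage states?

Establish which tracks are macrophages before fitting either. Some neutrophils are red in gl23, and neutrophils travel faster and straighter. Including them biases speed and persistence upward and could create your second state.

Repeat the movies in gl23 crossed to mpx:GFP (i114), collecting full-depth stacks in both colors. Use siblings with one transgene to establish thresholds and rule out bleed-through. Then inspect individual planes and label each track R for red-only, G for green-only, or D when both colors fill one outline. A red cell containing just a green speck stays in R. Fit your macrophage parameters to R alone, and treat G + D as neutrophils.

Around six hours, D can be roughly 15% of all labeled cells, which could mean a quarter of your red cells. The figure is not widely replicated and varies with lines and injury, so calculate D/(R + G + D) yourself.

Avoid simply trimming the fastest tracks from your existing data, because that selects on the very quantity you want to estimate.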